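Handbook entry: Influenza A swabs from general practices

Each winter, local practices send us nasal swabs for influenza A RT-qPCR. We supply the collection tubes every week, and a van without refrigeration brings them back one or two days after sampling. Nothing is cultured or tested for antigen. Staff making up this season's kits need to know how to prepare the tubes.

Proteinase K is usually added on receipt, which leaves nasal RNases working in transit and means uncapping infectious samples.

1. Prefill tubes with 1 mL of nuclease-free water containing 0.4 mg/mL proteinase K. The dilute enzyme keeps about two weeks at room temperature.
2. Insert swabs directly, so protection starts immediately, and process within three days.
3. Heat unopened at 37°C, then 75°C, for 30 minutes each, to limit exposure.

The limited evidence concerns SARS-CoV-2, so validate influenza recovery with paired swabs and treat tubes as infectious until inactivation is validated.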